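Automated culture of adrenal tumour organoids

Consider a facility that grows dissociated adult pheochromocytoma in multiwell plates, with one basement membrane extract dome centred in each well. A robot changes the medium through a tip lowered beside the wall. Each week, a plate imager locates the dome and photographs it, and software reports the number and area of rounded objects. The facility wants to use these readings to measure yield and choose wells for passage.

Most operators would begin by fitting the imaging field to the dome and ranking wells by object area. This can reward the wrong structure. In these cultures, cells can migrate out and form organoids beyond the matrix from about day 14. Cells inside form a web at about three weeks, which contracts into a dense cluster at about four. The software may score that cluster as a giant organoid while the robot draws medium from where the real ones are growing.

Set up the run as follows.

1. Replace dome finding with a 4× tile scan from wall to wall, covering the floor and the dome's depth. This change matters most, because no later analysis can recover an area that was never photographed.
2. Scan at plating and weekly. Store the original dome outline, and add 10× or 20× views of emerging structures.
3. Feed by hand. Check whether outside organoids are attached or loose, withdraw medium gently from a clear spot, and inspect it before disposal.
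4. Classify objects as outside organoids, organoid-like structures inside, or dense clusters. Use one size threshold for all donors, and exclude aggregates present at plating.
5. Report organoids per viable cell plated, by location and day, omitting dense clusters.
6. At harvest, save the medium and rinse organoids off the floor before dissolving the dome. Collect clusters separately, then rescan and compare recovery with the final count.
7. Compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin, since counts do not establish identity.

Do not program the system to reject slow wells at six weeks, because first passage can take five to nine. Evidence for this growth pattern is limited, and the handling steps are precautions inferred from it. Narrow the field only after your own scans show where organoids grow in your plates.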